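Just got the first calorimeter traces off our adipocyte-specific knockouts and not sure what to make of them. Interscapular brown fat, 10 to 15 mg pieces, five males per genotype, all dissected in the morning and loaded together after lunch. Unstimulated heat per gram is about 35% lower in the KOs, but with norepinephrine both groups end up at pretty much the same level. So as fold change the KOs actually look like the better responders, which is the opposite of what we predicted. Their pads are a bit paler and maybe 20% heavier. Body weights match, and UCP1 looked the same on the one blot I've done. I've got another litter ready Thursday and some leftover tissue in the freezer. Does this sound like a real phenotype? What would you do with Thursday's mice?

It could be real, but I wouldn't call the KOs better responders, since their larger fold change comes from the lower baseline.

Paler, heavier pads suggest more lipid and less active tissue per gram. That could explain about half the basal gap, but should lower stimulated heat too. The matching plateaus may therefore reflect an oxygen supply limit. The KOs may also have truly lower resting activity despite normal UCP1.

Did the pieces wait on ice? Hours of chilling can halve basal heat while sparing stimulated output. That could give your pattern if the KOs waited longer or tolerate chilling worse, so check dissection order.

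On Thursday, alternate genotypes, weigh whole pads and stagger dissections so everything loads within an hour. Keep waiting pieces in DMEM at 37 °C, which preserves basal heat for up to six hours. From each mouse, run a usual piece and one of about 5 mg, basal then norepinephrine, and hold a third until afternoon exactly as last time. If the gap appears only after holding, it depends on handling. If smaller pieces give more stimulated heat per gram, oxygen is probably limiting, so use those. If channels are short, prioritise the fresh pieces. Fix some tissue for histology too.

Meanwhile, measure triglyceride, protein, DNA and citrate synthase per milligram in the frozen tissue, and repeat UCP1 on all mice against total protein. Express heat per protein and per pad. A gap that persists per protein in fresh tissue suggests a metabolic phenotype, worth a norepinephrine dose response. If it vanishes, lipid accumulation is probably your phenotype.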